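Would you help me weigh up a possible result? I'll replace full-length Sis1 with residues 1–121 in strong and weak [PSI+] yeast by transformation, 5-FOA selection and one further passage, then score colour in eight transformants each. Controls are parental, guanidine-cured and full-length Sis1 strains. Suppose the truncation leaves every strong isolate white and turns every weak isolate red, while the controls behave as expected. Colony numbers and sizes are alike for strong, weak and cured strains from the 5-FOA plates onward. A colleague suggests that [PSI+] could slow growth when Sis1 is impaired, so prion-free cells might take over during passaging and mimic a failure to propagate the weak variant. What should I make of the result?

I first want to know whether the comparison with full-length Sis1 cancels the effects of passaging. It covers 5-FOA exposure and handling, but it would not cancel a growth cost that appears only when the prion and truncation are together. So the colleague's mechanism deserves a look.

For selection to turn all eight weak isolates red, initially rare cured cells would have to overtake the rest every time. Going from 1% to 99% in roughly forty generations requires an advantage of about 25% per generation. I would expect that to show as small colonies, or as fewer colonies if prion carriers died during the shuffle. Neither appears, even on the 5-FOA plates, where a bottleneck should be clearest. The strong strain also keeps its prion and grows like the cured strain, although it sequesters more Sup35 and should be at least as vulnerable. A subtle cost could escape notice, but would give a complete changeover only if the prion were already being lost frequently.

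I also wonder whether red could conceal a further weakened prion. That would require suppression to fall to the cured level while inheritance stayed reliable, which is less likely than loss. Restoring full-length Sis1 and finding that the cells stay red would settle it.

I would read this as a variant-specific propagation defect: residues 1–121 maintain the strong variant but fail to maintain the weak one in this background over this period. Takeover by faster-growing cured cells is an unlikely explanation.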